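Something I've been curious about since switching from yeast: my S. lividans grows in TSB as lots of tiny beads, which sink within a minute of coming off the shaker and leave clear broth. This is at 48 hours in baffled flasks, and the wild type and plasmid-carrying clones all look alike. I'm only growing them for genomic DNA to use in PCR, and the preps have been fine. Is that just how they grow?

Yes, that's just how S. lividans grows. Unlike yeast, it forms branching hyphae that tangle into pellets, which are heavy enough to sink as soon as the shaking stops. Clear broth between the beads is a good sign, since most contaminating bacteria would leave it cloudy. With the wild type and clones looking alike and the preps working, there's nothing you need to change.

A few habits make pelleted cultures easier to handle:

1. Swirl just before sampling, and use a wide-bore or cut tip, because the beads settle quickly and block ordinary tips.
2. Judge biomass by packed volume or wet weight, since OD600 means little here. About 25 to 50 mg of wet mycelium is plenty for a small prep, and overloading tends to make lysis worse.
3. Keep harvesting at around 48 hours, as older mycelium is often harder to lyse.
4. Freeze a spare washed pellet from each clone at minus 20 °C, so you can repeat a prep without regrowing it. For living stocks, keep spores in 20% glycerol at minus 80 °C.

If you ever need finer growth, put a stainless steel spring in the bottom of the flask and inoculate with more spores. YEME with 34% sucrose and 5 mM magnesium chloride also gives more dispersed mycelium, and adding 0.5% glycine makes the walls more sensitive to lysozyme. That's useful for protoplasts or high molecular weight DNA, but TSB is simpler for PCR templates.

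You may occasionally see some red or blue color, which comes from the strain's own pigments. The change worth checking is broth that stays milky after the beads have settled, in which case look at a drop under the microscope and streak some on LB to check for contaminants.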